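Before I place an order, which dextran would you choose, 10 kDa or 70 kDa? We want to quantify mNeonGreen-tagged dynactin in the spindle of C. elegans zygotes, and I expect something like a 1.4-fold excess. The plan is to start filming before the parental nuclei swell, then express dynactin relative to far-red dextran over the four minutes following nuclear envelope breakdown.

I wouldn't buy either for this purpose. Dextrans of different sizes all move into the spindle region and accumulate at nearly the same time after envelope breakdown in early C. elegans embryos. Your denominator would rise along with dynactin, reducing or even concealing the small excess you expect.

Your opening frames offer a better reference. With background removed and bleaching corrected, calculate:

Enrichment = mean spindle intensity ÷ mean early embryo intensity.

Take the early value from three circles of diameter 13.6 µm before the nuclei swell. For the spindle value, block out bright poles with circles of diameter 4.09 µm.

Then film embryos expressing mNeonGreen alone, and find their highest spindle-to-cytoplasm ratio between 2 and 3.5 minutes after breakdown. Ask whether dynactin's corresponding ratio, at its brightest, exceeds it.

If you ever require something injectable, begin with labelled polyethylene glycol. It remains only a candidate until its ratio settles near one alongside free mNeonGreen in the same embryo. For now, put your order toward the control strain.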